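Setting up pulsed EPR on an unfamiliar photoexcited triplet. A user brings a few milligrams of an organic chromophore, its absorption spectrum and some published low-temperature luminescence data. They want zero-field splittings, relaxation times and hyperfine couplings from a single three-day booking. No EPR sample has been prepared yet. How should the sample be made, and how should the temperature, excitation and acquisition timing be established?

Start with 0.1 to 0.3 mM in a glass former: deuterated toluene, or deuterated glycerol/water for polar compounds. Before the booking, freeze-pump-thaw and seal two quartz tubes, plus a fivefold dilution to check aggregation.

Flash-freeze and begin at 20 K, exciting the lowest strong absorption band with about 1 mJ. Space flashes by five published phosphorescence lifetimes. If the published value is around 100 ms or more in ordinary solvent, start with seven, since a deuterated glass may drain the triplet more slowly. Then measure the actual decay in your solvent and reset the spacing.

Find the echo with 16/32 ns pulses, 200 ns apart, about 1 microsecond after the flash. Sweep widely, and cool further if relaxation is too fast.

Spend day one on the spectrum and zero-field splittings, day two on relaxation, and the remainder on ENDOR at the canonical fields. Lifetimes of seconds make averaging slow, so promise hyperfine data at only one orientation.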